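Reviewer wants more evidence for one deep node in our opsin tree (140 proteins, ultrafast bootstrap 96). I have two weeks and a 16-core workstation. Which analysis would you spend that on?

I'd spend it on an approximately unbiased (AU) test of your node against its plausible rivals, under a site-heterogeneous model. Ultrafast bootstrap can be overconfident when the model fits poorly, so more replicates would add little.

- Start in IQ-TREE by comparing your current model with LG+C20+F+G and LG+C60+F+G, which ModelFinder doesn't try by default.
- With the best model, run five to ten unconstrained searches, then constrained searches for the two alternative arrangements around the node and any published rival. Constrain only the relationship in question.
- Compare the best trees by passing them to -z with -n 0 -zb 10000 -au.

That should take several days. Use the remainder to rerun with only the closest outgroups, without the longest branches, and with a second alignment, since deep opsin nodes are often sensitive to these choices. If the node's stem is short, also count each sequence's unique substitutions at nearly invariant columns. If the lineages it joins have the fewest, retained ancestral residues could be holding them together even with the longest branches gone. They may still be true relatives, so look for shared introns or indels.

If the reviewer specifically distrusts ultrafast bootstrap, prioritise 100 to 200 standard replicates, using the PMSF approximation for speed. Either way, add 1,000 SH-aLRT replicates, which cost little (80 or above is the usual threshold).

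If the rivals are rejected at p < 0.05 and the node survives these checks, one supplementary table makes your case. Opsins offer only about 300 alignable sites, so the test may be inconclusive, in which case call the node favoured and name the alternatives you can't exclude.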